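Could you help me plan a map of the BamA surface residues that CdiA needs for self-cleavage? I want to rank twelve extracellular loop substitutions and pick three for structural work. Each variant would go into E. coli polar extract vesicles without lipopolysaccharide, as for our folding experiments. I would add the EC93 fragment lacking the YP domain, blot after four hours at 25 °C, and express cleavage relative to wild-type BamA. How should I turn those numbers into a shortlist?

Your ranking needs a strong wild-type signal, so begin by moving the panel into DMPC (14:0 phosphatidylcholine). In polar extract even wild-type BamA can give no detectable cleavage, however well that lipid serves your folding work. You could end up dividing noise by noise.

1. Reconstitute wild type and all variants in DMPC, and prepare matched empty liposomes.
2. React 1 µM fragment with about 2.5 µM BamA for four hours, holding 25 °C steadily because DMPC melts near 24 °C.
3. Confirm that wild type gives over 70% cleavage and empty vesicles about 10%. CdiA W1519A should give only background, and a cleavage-site mutant should stay intact.
4. Using the fractions cleaved, score each variant as (variant − empty) / (wild type − empty). Without the subtraction, an inactive variant would seem to retain some function.
5. For low scorers, check BamA recovery, folding and orientation, then test binding by detergent pull-down.

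Choose your three from the variants that score reproducibly low despite normal recovery, folding and orientation.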